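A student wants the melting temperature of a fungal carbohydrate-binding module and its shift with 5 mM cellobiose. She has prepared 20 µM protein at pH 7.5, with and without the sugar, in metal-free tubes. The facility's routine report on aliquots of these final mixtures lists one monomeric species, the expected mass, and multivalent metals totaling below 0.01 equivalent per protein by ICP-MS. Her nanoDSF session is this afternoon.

**Question 1. The usual approach is to melt the samples as prepared, which can overestimate the protein's own stability. When does that happen?**

It happens when surface histidines, carboxylates or terminal amines have captured metal from reagents or equipment. Metal that binds the folded state raises Tm, even if the protein has no recognized metal site. The ligand stock can supply metal too, and neither purity nor a sharp transition excludes it. When metal content is unknown, one compares untreated samples with samples whose protein, buffer and ligand were each treated with Chelex chelating resin.

**Question 2. Does this student need that comparison?**

She does not. The deciding fact is the ICP-MS entry. Less than 0.01 equivalent means less than 0.2 µM metal against 20 µM protein, enough to occupy a site on fewer than one molecule in a hundred. That cannot appreciably move the main transition. Because the analysis covered the final mixtures, it accounts for the buffer and cellobiose as well as the protein. Monomeric behavior and the correct mass would not have settled the matter by themselves.

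**Question 3. How should she obtain and report her values?**

She should proceed with an ordinary melt.

1. She confirms that both mixtures have the same pH and protein concentration, so that the sugar is the only difference.
2. She loads three clean capillaries from each tube, adding no further reagents.
3. She heats all six at the same ramp rate, such as 1 °C per minute.
4. She reads each Tm from the first derivative of the fluorescence ratio and calculates the mean and scatter for each condition.
5. She calculates the shift as Tm(with cellobiose) − Tm(alone) and judges it against that scatter.
6. She reports the sugar-free Tm as the baseline, together with the shift, buffer, pH, concentrations, ramp rate and elemental analysis.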